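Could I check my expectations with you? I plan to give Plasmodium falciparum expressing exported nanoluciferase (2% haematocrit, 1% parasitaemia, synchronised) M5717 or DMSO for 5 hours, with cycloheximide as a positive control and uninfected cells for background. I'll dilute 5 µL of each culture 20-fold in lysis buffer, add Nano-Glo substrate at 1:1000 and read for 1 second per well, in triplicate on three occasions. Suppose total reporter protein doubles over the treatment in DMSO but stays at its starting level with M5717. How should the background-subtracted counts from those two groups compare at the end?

The DMSO wells should give about twice the counts of the M5717 wells, so M5717 should read about 50% of control. Both groups start with the same amount of reporter, and one ends with double that amount while the other stays put.

That assumes light is proportional to enzyme, so let me think about whether you could be outside that range. Five microlitres at 2% haematocrit is roughly a million red cells, which means about ten thousand parasites. That is a small sample, and nanoluciferase responds linearly over several orders of magnitude. Your substrate is fairly dilute, but this lowers the light per enzyme molecule equally in both groups. To flatten the ratio, you would need to use up the substrate appreciably or saturate the detector, and neither is likely with so little material read promptly. Haemoglobin absorbs some light, but the haematocrit is the same, so that cancels too.

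I would therefore expect about 2:1, with the M5717 counts staying close to their starting value.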